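When the "inactive" analogue PIR3.5 kills more leukaemia cells than the kinase inhibitor IPA-3, it is easy to write off the inhibitor's killing as nonspecific. But the analogue has unexplained toxicity of its own in some lines. A control lacking one activity can still have others, and subtracting them distorts the answer.

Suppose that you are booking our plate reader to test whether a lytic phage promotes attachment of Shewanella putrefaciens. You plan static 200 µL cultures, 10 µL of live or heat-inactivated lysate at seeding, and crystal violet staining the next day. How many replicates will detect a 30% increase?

That depends on the baseline. Heated lysate, like the analogue, has lost one known activity without being shown to be inert. In the related S. oneidensis it can increase biofilm, for unknown reasons. Results differ between labs, so in your species this is only a suspicion. If it holds, your increase would shrink or disappear, and replication would merely make the wrong estimate more precise.

Book a pilot first, adding wells that receive 10 µL of plain medium. In each independent run, divide the blank-corrected live and heated means by the medium mean. Report heated lysate separately, checking whether its ratio is near one. Then calculate your replicate number from the variation between runs in the live-to-medium ratio.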